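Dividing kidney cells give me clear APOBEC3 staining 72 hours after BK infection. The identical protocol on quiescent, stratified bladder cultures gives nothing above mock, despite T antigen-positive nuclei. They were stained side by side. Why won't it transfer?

Most likely 72 hours is too early, probably by more than two weeks. Dividing kidney cells support BK quickly, whereas quiescent urothelium can be widely positive for T antigen and VP1 at day 14 with almost no APOBEC3 staining. The signal comes once infected cells die or are extruded, with interferon driving APOBEC3A in their neighbours. I'd fix at about day 21 with matched mocks, co-staining for T antigen and VP1. Timing varies between donors, so add days 14 and 28 if you can.

Next is antibody access, since a tight, stratified sheet can admit one antibody and hinder another. Include a bladder culture given 1,000 U/ml interferon beta for 24 hours, provided your antibody recognises APOBEC3A. If that stays blank, try 0.5% Triton for 30 to 60 minutes and overnight primary, or paraffin sections with heat retrieval.

The response could also be patchy or below your focal plane. Scan the whole culture and take stacks through all layers, including the T antigen-negative neighbours of infected cells, since most APOBEC3-positive cells lack viral proteins.

RT-qPCR for APOBEC3A, APOBEC3B and MX1 on parallel cultures is the quickest way to separate these. Raised APOBEC3 RNA without staining points towards detection, while flat RNA at day 3 that rises later confirms timing. If both stay flat at day 21 with no lysis or extrusion, go later while the mocks remain healthy. If they stay flat despite those late changes and a working control, you probably have a real difference between the models.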